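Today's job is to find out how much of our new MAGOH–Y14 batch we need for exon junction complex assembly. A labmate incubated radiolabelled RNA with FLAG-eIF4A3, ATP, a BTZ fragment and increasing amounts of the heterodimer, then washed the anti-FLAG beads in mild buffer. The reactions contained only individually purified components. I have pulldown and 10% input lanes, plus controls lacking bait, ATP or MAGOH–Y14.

Can I take the retained RNA at face value? Mild washes become misleading in splicing extract, where eIF4A3 can join a spliceosome and bring down its RNA without having clamped onto it. There I would include 1% Empigen BB during binding and washing, since it removes that association and spares the locked complex.

These tubes held only purified components, though. There were no spliceosomes to bridge the bait to the RNA, so I have no reason to repeat the experiment in harsher detergent. The existing lanes will do.

For each point, I will subtract the no-bait signal from the pulldown, divide by the input signal and multiply by 0.10. The reaction without ATP will show any nucleotide-independent sticking, and the one without MAGOH–Y14 will show how much RNA is retained before the lock is supplied. Provided those are low, I can read the increase as assembly. I will plot recovery against heterodimer concentration and recommend a working amount just into the plateau, extending the titration if the curve is still rising.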